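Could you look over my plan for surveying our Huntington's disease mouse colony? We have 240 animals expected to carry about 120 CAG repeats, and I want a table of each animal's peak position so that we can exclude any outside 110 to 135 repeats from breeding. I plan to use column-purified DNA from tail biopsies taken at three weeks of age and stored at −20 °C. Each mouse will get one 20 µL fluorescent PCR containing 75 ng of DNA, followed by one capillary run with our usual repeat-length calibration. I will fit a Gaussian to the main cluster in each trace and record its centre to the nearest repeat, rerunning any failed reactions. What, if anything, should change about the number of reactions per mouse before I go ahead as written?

Could one reaction sample too few molecules to represent a mouse? At about 6 pg per diploid genome, 75 ng supplies 75,000 ÷ 6 = 12,500 copies of the expanded allele in a heterozygote. Even if only a tenth amplified, random sampling would barely move the centre of the cluster.

Could somatic expansion make the peak ambiguous? That would concern me in striatum or liver from older animals, but tail at three weeks should give a compact cluster near the inherited length. Column purification and frozen storage also leave little reason to expect inhibition or serious degradation.

What about stutter and preferential amplification of shorter products? Both occur at 120 repeats and can pull the fitted centre slightly downwards. However, they recur in every reaction, so averaging replicates would preserve the bias. The same holds for the anomalous migration of CAG products, which your repeat-length calibration addresses.

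Could the normal allele outcompete the expanded one and give a wrong call? It may weaken the expanded signal, but that would scarcely shift its position. A missing or unreadable cluster is a visible failure, which you already plan to rerun.

Is one capillary run precise enough for the decision? I would expect calibrated runs to agree to about one repeat, whereas a typical animal sits 120 − 110 = 10 repeats above the lower limit and 135 − 120 = 15 below the upper. An animal right at a limit could fall either way, but a one-repeat error matters little for breeding when transmission itself can change the length by several.

So would I change the number of reactions? No. I am confident that one PCR and one capillary run per mouse, with failures repeated, will give the table you need. Go ahead as written.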